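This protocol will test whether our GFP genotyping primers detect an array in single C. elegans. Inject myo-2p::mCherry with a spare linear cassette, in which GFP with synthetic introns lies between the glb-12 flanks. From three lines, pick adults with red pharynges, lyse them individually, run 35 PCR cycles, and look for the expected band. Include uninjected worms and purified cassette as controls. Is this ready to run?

Comments: Array loss is the obvious worry, but picking red animals ensures that each carries one. Less obviously, the cassette borrows a gene's ends without its interior, which can leave tissue-specific control elements behind. The glb-12 flanks need native introns for somatic gonad expression, probably for their enhancers, and synthetic ones won't serve. An imaging experiment would call for co-injecting them as PCR fragments at 2–6 ng/µL each.

These gonads may well be dark, then. However, your readout is amplified DNA, and a silent cassette is as good a template as an active one. Proceed unchanged.

1. Inject the mix as written and establish the lines.
2. Lyse single marker-positive adults.
3. Amplify beside both controls, and score the band.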